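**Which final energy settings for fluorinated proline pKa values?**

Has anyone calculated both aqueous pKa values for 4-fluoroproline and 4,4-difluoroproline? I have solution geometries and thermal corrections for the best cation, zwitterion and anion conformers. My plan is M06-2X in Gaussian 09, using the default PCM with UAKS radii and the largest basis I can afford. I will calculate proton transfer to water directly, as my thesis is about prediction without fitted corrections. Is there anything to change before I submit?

**Best answer**

Yes, change to D-PCM with escaped-charge compensation. The default is IEF-PCM, which with UAKS scaled by 1.2 can give values roughly two units too large. Your anions and zwitterions extend electronically past the cavity wall, and the two models account for that differently.

Use this route:

`M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`

After the geometry, add a PCM section containing `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Don't drop `ICOMP=4`, because the expected gain of half a unit or a little more depends on it. Your log should list the compensation and the cavitation, dispersion and repulsion terms.

Skip the huge basis. It usually makes things worse, probably because UAKS was calibrated with small ones.

Run H2O and H3O⁺ through the same procedure instead of borrowing experimental solvation energies. With thermal corrections included and all species at 1 M and 298 K, your pKa is ΔG/1.364 − 1.74 for ΔG in kcal/mol.

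This recipe hasn't been broadly validated, so try plain proline first. Errors of one to two units remain ordinary for backbone groups.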